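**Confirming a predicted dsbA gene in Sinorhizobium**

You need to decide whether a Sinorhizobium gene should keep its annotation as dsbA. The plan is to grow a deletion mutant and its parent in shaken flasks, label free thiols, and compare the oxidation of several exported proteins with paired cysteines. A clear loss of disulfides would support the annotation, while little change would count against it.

A small change would be poor grounds for rejection. In aerated E. coli, some true DsbA substrates, including OmpA, remain substantially oxidized without the enzyme, yet fall far below wild-type oxidation when oxygen is limited. If air is forming those bonds directly, it could do so in your flasks too, however well matched they are. Whether Sinorhizobium behaves this way needs a test.

1. Grow parent and mutant in duplicate, both in shaken flasks and in completely full 15 mL screw-cap tubes. Confirm that the tubes support enough growth to sample.
2. Harvest directly into ice-cold trichloroacetic acid at a final 10% (w/v). You can then work in air.
3. Lyse and alkylate all samples identically, and resolve your targets by gel shift.
4. Compare mutant with parent within each oxygen condition.

A large loss of disulfides in flasks already supports the annotation. With a weak one, postpone the call. If the tubes widen the gap while the parent stays oxidized, include them in the labeling experiment and judge the annotation from both conditions.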